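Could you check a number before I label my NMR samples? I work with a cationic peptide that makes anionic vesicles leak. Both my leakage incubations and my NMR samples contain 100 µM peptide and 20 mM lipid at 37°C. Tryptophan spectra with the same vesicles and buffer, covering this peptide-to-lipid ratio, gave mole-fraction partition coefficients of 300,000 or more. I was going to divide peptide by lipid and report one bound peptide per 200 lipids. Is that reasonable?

Yes, go ahead. Bound amounts become doubtful when an appreciable share of the peptide stays in solution and that share is inferred from leakage. Coefficients obtained that way are only apparent and may run severalfold high. At 20 mM lipid, with your independently measured affinity, hardly any peptide remains free.

First, document the margin. Divide the water concentration, W = 55.3 M, by your lowest coefficient, K = 300,000. This gives about 0.18 mM, the lipid concentration at which half the peptide would be bound. Your lipid concentration L is more than a hundred times higher.

Second, calculate the bound fraction as L/(L + W/K), which comes to about 99%. The coefficient can drift with concentration, but even halving it would leave about 98% bound.

Third, report bound peptide per lipid as 100 µM divided by 20,000 µM, or 0.005, and state that binding is essentially complete. If you dilute the leakage samples for reading, quote the concentrations during incubation. You need no further spectra to label these samples as one per 200.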